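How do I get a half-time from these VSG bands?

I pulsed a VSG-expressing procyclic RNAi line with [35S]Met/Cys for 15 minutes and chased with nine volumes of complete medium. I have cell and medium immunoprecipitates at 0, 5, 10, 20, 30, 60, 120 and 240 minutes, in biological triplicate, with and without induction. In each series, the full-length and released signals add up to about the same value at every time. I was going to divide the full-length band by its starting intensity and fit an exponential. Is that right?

Yes, go ahead with that fit.

The starting band becomes a poor reference when cells keep making labeled protein after dilution. That happens in some procyclic RNAi lines expressing VSG, for as long as half an hour, and it makes transport seem slow. Those lines need cycloheximide from the beginning of the chase. The sign is a rise in the combined cell and medium signal. Your sum is steady through closely spaced early samples in both conditions, so dilution ended your pulse. The steady sum later on also argues against substantial degradation or declining recovery.

You can work through the data as follows.

1. Subtract local background from each full-length band, using an exposure in which nothing is saturated.
2. Divide each value by the zero-minute value from the same culture. This gives the remaining fraction, F.
3. Fit F(t) = exp(−kt) to each replicate, keeping all the early points. Look at the residuals to confirm that the curve describes the data reasonably well.
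4. Convert each rate to a half-time with ln(2)/k. Report an estimate and confidence interval for each condition, using the biological replicates as the independent units.
5. Compare induced with uninduced cultures, and plot the released fragment alongside the precursor so that readers can see one accumulate as the other falls.

If a half-time comes out longer than your 240-minute chase, describe it as an imprecise extrapolation. Remember also that full-length VSG disappears only after it has left the ER, reached the surface and been cleaved, so your number covers all three events.

There is no reason to repeat this with a translation inhibitor. It would have no continuing incorporation to stop, and it could itself change trafficking.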